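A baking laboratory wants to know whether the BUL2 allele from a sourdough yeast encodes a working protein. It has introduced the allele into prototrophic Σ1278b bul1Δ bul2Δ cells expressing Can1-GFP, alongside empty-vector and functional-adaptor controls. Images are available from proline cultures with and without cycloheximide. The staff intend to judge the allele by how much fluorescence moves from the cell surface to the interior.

Endocytosis lowers R, the mean membrane intensity divided by the mean internal intensity. Any internalisation route does this, so a fall demonstrates Bul activity only when other routes are quiet.

Proline permits Bul-independent removal after cycloheximide, while arginine, and possibly lysine or histidine, engages Art1. It follows that the cells should be regrown on 10 mM ammonium sulfate without those amino acids. Give 50 µg/mL cycloheximide for three hours and calculate R(treated)/R(untreated). Values clearly below the empty vector's indicate function, provided the positive control responds. Evidence for the proline route is sparse, so check empty vector on both media.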